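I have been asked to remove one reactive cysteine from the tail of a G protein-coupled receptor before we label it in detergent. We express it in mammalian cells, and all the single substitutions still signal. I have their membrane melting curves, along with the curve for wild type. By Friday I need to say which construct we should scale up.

My instinct is to purify the best melter, but that ranking could reverse. Losing a palmitoylated cysteine can look harmless in membranes yet badly destabilize purified receptor, while a membrane loser may purify well. Nobody knows how often, so I will check. I'll purify wild type and every candidate into our final detergent with matched additives, heat them near 40 °C, and rank by background-subtracted activity divided by its starting value. Melting curves cannot locate palmitate either. I'll map it by tandem mass spectrometry of unreduced digests, keep that cysteine, and replace another.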